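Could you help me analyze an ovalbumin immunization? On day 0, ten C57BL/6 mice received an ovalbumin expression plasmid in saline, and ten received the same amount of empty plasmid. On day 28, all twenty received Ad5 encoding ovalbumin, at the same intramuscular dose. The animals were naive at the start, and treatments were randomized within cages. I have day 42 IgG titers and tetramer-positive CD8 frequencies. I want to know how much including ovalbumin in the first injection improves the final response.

Your empty-plasmid group is the right control, and you can compare the two groups directly.

An empty control becomes misleading when it is itself an adenovirus that the animals later receive again. In mice, earlier Ad5 usually blunts antibody and CD8 responses to an Ad5-encoded antigen, which inflates the apparent value of a prime. Antibodies occasionally go up instead, and labs disagree, so anyone using that design should make a buffer-first arm the main comparator and check the vector's effect on each outcome. Your first injection was plasmid DNA. Both groups met Ad5 for the first time on day 28, so that problem is absent and you need no extra arm.

1. Check assay quality. Confirm that ELISA plate controls agree and that tetramer gates were set the same way for all samples. Flag titers outside the dilution range and rerun them where possible.
2. Average technical replicates so that each mouse contributes one value per outcome. Take log10 of the titers and plot every animal.
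3. Calculate d, the mean log titer of the ovalbumin-plasmid group minus that of the empty-plasmid group. Obtain the estimate and its two-sided 95% confidence interval from a linear model with treatment and cage as factors, since you randomized within cages.
4. Raise 10 to the power of d and of each confidence limit to get the ratio of geometric mean titers. A difference of 0.3 is about twofold.
5. Analyze CD8 frequencies separately with the same model, transforming them if the residuals are skewed. If either outcome alone would count as success, apply a Holm correction to the two tests.
6. Report each estimate with its interval as the effect of including ovalbumin in the DNA prime before an Ad5 boost. A wide interval spanning no change is inconclusive and does not show that priming failed.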